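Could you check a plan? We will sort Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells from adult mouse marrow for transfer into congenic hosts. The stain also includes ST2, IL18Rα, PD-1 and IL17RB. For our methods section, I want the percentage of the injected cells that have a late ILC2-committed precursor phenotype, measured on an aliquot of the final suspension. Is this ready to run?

You are counting a late stage behind a gate designed around early ones. A requirement like that removes real members that no longer show the trait, and it misleads whenever the survivors are taken to represent the starting population. Because α4β7 falls as IL17RB appears, your sort will leave many late precursors behind, and would understate their abundance in marrow.

Your denominator, though, is the injected suspension. Cells sent to waste never reach a host, so losing them can't make your description of the graft wrong.

Run the sort as planned. In the aliquot, count ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, taking IL18Rα-positive ones because that receptor stays on until after ST2 appears. Use your normal fluorescence-minus-one boundaries, and report the result as a percentage of live injected cells, however small it is.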